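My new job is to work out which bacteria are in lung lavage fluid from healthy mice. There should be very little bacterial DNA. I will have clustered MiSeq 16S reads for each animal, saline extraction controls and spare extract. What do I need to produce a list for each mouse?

I can't treat absence from saline as proof, because rare contaminants hit reactions sporadically. First I'll amplify five portions of one saline extract separately. If they share a dominant contaminant, its abundance in each mouse sets that mouse's bar.

Taxa clearing the bar count. Those under 20% of it go, a starting fraction I'll adjust against my controls, and I'll sacrifice some real organisms. Intermediate taxa are probable only if no control contains them.

Wherever I have no bar, I'll run qPCR. For low loads, I'll replicate the PCRs and believe only reproducible taxa my controls don't account for.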